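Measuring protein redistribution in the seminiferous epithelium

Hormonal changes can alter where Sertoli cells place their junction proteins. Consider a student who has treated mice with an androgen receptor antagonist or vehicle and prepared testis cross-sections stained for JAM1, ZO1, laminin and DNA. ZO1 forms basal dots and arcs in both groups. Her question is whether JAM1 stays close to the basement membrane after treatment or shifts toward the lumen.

Cross-sections suit this question. They fail when one asks whether the junctional network is unbroken, because the network lies parallel to the wall and can look the same edge-on whether connected or fragmented. Continuity has to be judged in confocal surface views of whole-mount tubules. The student, however, is asking about basal versus adluminal position. That axis lies within the plane of her sections, so she can proceed with the usual analysis.

1. Stain treated and control sections together, including a slide without primary antibody to estimate background. Confirm that the controls show the expected basal JAM1 signal.
2. Code the slides and image them with identical settings, avoiding saturation.
3. Select several nearly circular tubules per mouse. Oblique profiles stretch the apparent distance between wall and lumen.
4. Stage the tubules from their nuclear morphology and compare like stages, since junction proteins redistribute during the normal cycle.
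5. Trace the basement membrane using laminin, and mark the luminal edge of the epithelium.
6. Draw evenly spaced radial lines between these boundaries and record background-subtracted JAM1 and ZO1 intensity along each.
7. Define a basal zone deep enough to contain the ZO1 signal in controls, and apply the same rule to every sample. Divide JAM1 intensity beyond that zone by total JAM1 intensity along the line.
8. Average this fraction within each mouse and compare the groups with animals as replicates.
9. Note any germ cell loss or epithelial thinning, which can change the distribution of signal without any movement of protein within Sertoli cells.

JAM1 must be read in its own channel, because it can be displaced while ZO1 stays basal. A higher adluminal fraction in otherwise comparable tubules supports a shift toward the lumen. The student should word her conclusion in terms of protein position, and she needs no additional preparation to reach it.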